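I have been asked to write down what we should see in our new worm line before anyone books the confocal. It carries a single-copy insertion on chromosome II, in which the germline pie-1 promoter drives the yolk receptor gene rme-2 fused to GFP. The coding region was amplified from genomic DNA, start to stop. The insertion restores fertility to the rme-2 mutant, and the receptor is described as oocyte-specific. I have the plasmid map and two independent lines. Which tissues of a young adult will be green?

A transgene's pattern comes from all of its sequence, and a genomic coding region brings introns that may hold enhancers. Taking the promoter's pattern and narrowing it by translational control would give me oocytes alone, but that reasoning can only remove tissues. This kind of yolk receptor construct can also be expressed in the intestine, possibly through intronic sites for GATA factors, which drive gut transcription. That mechanism is untested, and I don't know how bright the signal would be.

My prediction is therefore oocytes and probably intestine too. I will list the native sequence we kept and scan both strands of the introns for GATA sites, treating hits only as leads because short motifs are common.

I must not wave away a green gut as autofluorescence. I will image whole animals, including a long exposure, and subtract the mean gut intensity of age-matched untagged worms imaged identically. If the remainder exceeds the variation among those controls, is specific to the GFP channel and appears in both lines, it is probably real. The restored fertility says nothing about confinement to oocytes.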